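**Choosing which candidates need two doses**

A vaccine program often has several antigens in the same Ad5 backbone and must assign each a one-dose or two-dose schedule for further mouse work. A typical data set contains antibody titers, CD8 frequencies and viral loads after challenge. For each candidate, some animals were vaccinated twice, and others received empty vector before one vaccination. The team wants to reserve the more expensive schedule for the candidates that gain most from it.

The choice depends on how well one dose works in an animal that has never encountered the vector, and these data do not contain that value. Previous Ad5 exposure generally diminishes, and can erase, antibody and CD8 responses to an encoded antigen. Protection may suffer too. Treating empty-vector recipients as single-dose animals can thus assign two doses to a candidate that needs only one.

A sound decision takes six steps.

1. **Obtain a true single-dose arm.** For each candidate, run buffer then vaccine (B) alongside vaccine twice (A) and empty vector then vaccine (C). Include buffer twice (D) as the challenge baseline. Keep dose, route and timing alike.
2. **Validate the measurements.** Confirm exposure through anti-vector antibodies, and check that each insert has a known CD8 epitope. Note detection limits, since two arms with undetectable virus have not been shown to be equal.
3. **Calculate the total gain.** On the mean log scale, this is A − B. For viral load, a negative value indicates benefit.
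4. **Separate its components.** The vector contributes C − B and the antigen contributes A − C. Test C − B in both directions, with confidence intervals, for antibodies, T cells and viral load individually.
5. **Interpret the pattern.** If A is close to B while C lies far below both in immune response, the apparent advantage came from an impaired control. If A and C are similar and both beat B, vector exposure may supply much of the benefit.
6. **Assign schedules.** Compare A − B and its interval with a worthwhile gain defined in advance. Use B against D to judge whether one dose protects adequately.

No standard correction can replace arm B. Antibodies sometimes increase after vector exposure, notably against fiber-displayed epitopes and, on limited evidence, Friend virus antigens. Laboratories also obtain different results on similar schedules. Measure the direction for every candidate, and do not assume it carries over to other vectors or to people.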